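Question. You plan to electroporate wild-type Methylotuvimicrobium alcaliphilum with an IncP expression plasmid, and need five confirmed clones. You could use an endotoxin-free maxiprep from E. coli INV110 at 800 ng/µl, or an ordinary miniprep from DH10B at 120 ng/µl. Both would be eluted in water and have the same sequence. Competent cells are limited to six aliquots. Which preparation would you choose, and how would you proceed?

Model answer. The preparations differ in biological origin as well as in grade, and origin can matter whenever DNA is transferred between species. Cells add methyl groups at characteristic sites, and those groups survive purification. A recipient's nucleases may require them in order to cut, or may be blocked by them, so the best source depends on the recipient.

INV110 yields DNA without Dam or Dcm methylation, while DH10B supplies both. Experience with many other bacteria favours the unmarked DNA, and its higher concentration adds to the appeal. In this species, however, plasmid from hosts lacking Dcm, or both enzymes, gives no colonies. The maxiprep would probably consume the aliquots for nothing and make a sound protocol look faulty.

Choose the DH10B miniprep, because M. alcaliphilum should be electroporated with plasmid from a Dam⁺ Dcm⁺ host. Methylation probably protects vulnerable sites, but the mechanism is unproven, the evidence is limited, and Dcm alone is not known to suffice. Use four aliquots for the construct, one for a known replicating vector from DH10B and one without DNA. Start with overnight antibiotic-free recovery, and confirm clones by PCR. If IncP vectors establish poorly even so, consider a strain cured of the native plasmid. Its apparent competition also affects conjugation, so merely changing the delivery route may not help.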